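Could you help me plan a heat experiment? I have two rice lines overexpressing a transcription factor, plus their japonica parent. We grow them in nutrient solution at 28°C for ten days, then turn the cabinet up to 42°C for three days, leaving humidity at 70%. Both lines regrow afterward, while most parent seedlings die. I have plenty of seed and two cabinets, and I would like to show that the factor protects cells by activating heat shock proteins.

First find out how much of the advantage comes from staying hydrated. Over days of heat, transpiration can outrun uptake and kill shoots whose roots are underwater. Lines that merely lose less water could produce your result.

1. Work out the drying demand. Vapor pressure deficit in kPa is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C and RH in percent. Your temperature shift raises it from about 1.1 to 2.5 kPa.

2. Make the decisive comparison by heating all three genotypes at both 70% and near-saturated humidity, with ample solution replenished daily. Expect more survivors in the humid cabinet, even though leaves there lose evaporative cooling.

3. Pilot three and four days to find an exposure that neither kills nor spares everything. Then run three independent experiments with about 50 seedlings per group, scoring after about ten days of recovery.

4. Follow leaf relative water content for at least 36 hours, since lines may look alike for the first day. Weigh leaves fresh, after overnight soaking, and after drying, then calculate 100 × (fresh − dry)/(soaked − dry). Measure stomatal conductance and density as well.

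5. Compare each line's lead over the parent between cabinets. A smaller lead in humid air points to water retention. A lead that persists suggests further protection, which is where your hypothesis comes in. Test it by sampling heat shock protein induction within the first half hour of heating.

6. Log leaf and solution temperatures. If plants at 70% are no hotter, yet dry out and die more often, dehydration probably outweighs cooling.

The expected humidity benefit rests on one heat-sensitive japonica background, without leaf temperatures, so let your own runs establish its size. Don't extend the conclusion to brief shocks, flowering plants, or the field.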